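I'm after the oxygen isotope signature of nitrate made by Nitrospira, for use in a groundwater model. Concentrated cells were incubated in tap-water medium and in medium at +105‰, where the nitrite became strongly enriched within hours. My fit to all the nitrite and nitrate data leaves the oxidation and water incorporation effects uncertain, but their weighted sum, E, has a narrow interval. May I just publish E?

Publishing now could attach a narrow interval to a biased number. Your nitrite swaps oxygen quickly with water, and errors in describing that swap grow with the label and can leak into E.

Add +25 and +55‰ waters and rerun all four in triplicate, sharing each cell batch across them. Estimate the parameters bottle by bottle, including exchange and E = ⅔εoxidation + ⅓εwater, then graph them against water δ¹⁸O. True effects are independent of that value, so merge only trend-free results. If E drifts, prefer the tap-water estimate without assuming it is unbiased, and run your groundwater model over the whole range.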